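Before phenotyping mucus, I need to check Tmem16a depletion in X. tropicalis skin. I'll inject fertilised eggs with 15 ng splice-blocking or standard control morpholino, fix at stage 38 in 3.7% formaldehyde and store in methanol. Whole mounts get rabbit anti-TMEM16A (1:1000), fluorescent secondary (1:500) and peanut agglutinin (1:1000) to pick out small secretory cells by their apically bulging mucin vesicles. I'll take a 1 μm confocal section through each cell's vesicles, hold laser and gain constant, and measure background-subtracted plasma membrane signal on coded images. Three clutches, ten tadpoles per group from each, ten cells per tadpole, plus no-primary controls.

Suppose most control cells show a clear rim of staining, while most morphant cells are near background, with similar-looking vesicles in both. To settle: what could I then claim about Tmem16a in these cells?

A 1 μm section samples only part of a cell, so a missing rim could mean that Tmem16a lies above or below the plane. Here, however, the plane is chosen by an independent landmark, the vesicles, and the controls show that it passes through stained membrane. To lose that signal without losing protein, the membrane domain would have to shift relative to similar-looking vesicles in most of 300 morphant cells. Ordinary focusing error would affect both groups, and wholesale relocation is a much less likely response to a splice blocker than reduced protein. A few z-stacks would document this, but the reading does not depend on them.

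The reagents also do more than their intended jobs. Formaldehyde can mask epitopes, while methanol extracts lipids and can shrink mucin granules. Both groups receive these treatments, though, and the clear control rim shows that the epitope survives. Peanut agglutinin could obstruct antibody access or bleed into the antibody channel, and mucin can trap antibodies. To create this contrast, such effects would have to differ greatly between groups despite similar vesicle staining. The no-primary controls check bleed-through and secondary binding, while loss of the rim with a sequence-directed morpholino itself supports the primary antibody's specificity.

The result would support the claim that the morpholino strongly depletes Tmem16a at the plasma membrane of small secretory cells at stage 38. Suitable wording is: “Tmem16a immunoreactivity was present at the plasma membrane of control small secretory cells and fell to near background in most morphant cells, which still formed mucin-containing vesicles.” The measured reduction and the fraction of cells affected should accompany it. Near-background staining does not establish complete absence of protein or channel activity, but it is sufficient evidence of knockdown to proceed with mucus phenotyping.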